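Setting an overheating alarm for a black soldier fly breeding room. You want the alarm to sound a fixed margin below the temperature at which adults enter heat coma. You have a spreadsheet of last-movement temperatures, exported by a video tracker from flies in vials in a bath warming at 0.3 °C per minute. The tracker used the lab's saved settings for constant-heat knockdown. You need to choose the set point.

Subtracting your margin from the spreadsheet mean risks setting the alarm too high. With constant-heat settings on a ramp, bubbles or flicker counted after coma probably outweigh overlooked twitches, even if those settings call static knockdown far too soon. A ten-minute delay would consume 3 °C of your margin. Support for this tendency is limited, so check the ramp itself first. Measure noise in empty vials throughout a ramp, review endpoints that follow the collapse in activity, and compare a subset with visual scoring. Base the alarm on verified coma temperatures.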